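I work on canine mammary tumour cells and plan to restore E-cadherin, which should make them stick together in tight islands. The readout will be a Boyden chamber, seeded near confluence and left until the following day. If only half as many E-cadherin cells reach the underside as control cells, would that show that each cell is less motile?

Add a sparse, short assay before interpreting that. In 24-well, 8 µm inserts, pair 2 × 10⁵ cells for 16 hours with 2 × 10⁴ for an early interval, piloted for countable crossing in both lines. Normalise each to its own controls.

Dense overnight counts alone can mislead: human C4-2 cells overexpressing L1CAM go from below controls to above them when density and time are both cut. Your dog cells may or may not follow. Reserve per-cell claims for single-cell tracking. Report one direction if the protocols agree, and both results as condition-dependent if they don't.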